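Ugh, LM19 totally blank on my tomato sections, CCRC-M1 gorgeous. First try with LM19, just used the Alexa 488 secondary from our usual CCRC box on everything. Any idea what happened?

It's almost certainly the secondary. CCRC-M1 is a mouse monoclonal, so the one in your CCRC box will be anti-mouse, whereas LM19 is a rat IgM. A glance at the tube should confirm it.

Use an anti-rat Alexa 488 that recognises IgM, either mu chain specific or IgG (H+L), and avoid Fc gamma specific versions. Start with LM19 at 1:10 in PBS with 3% milk for 1 to 2 hours, wash three times for 5 minutes, then apply the secondary at 1:100 to 1:200 for an hour in the dark. Use PBS for the washes and secondary too, as the 500 mM NaCl in some CCRC buffers can weaken LM labelling. Include a no-primary control.

You can probably reuse the blank slides if they aren't in a hardening mountant. Soak off the coverslips in PBS, wash, reblock and repeat from the primary.

If the signal is still weak, the pectin may be heavily methylesterified, since LM19 prefers unesterified homogalacturonan. Treat a spare section with 0.1 M sodium carbonate for an hour or two before blocking. If that lights up, the antibodies work, though you'll need untreated sections to see the native pattern. If it stays blank, dry a spot of polygalacturonic acid onto nitrocellulose and test the LM19 on that before replacing it.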